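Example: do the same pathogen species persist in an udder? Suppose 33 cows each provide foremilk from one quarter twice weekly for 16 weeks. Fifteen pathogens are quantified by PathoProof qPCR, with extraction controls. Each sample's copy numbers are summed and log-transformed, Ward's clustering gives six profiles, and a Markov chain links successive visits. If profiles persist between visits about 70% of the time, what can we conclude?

We can conclude, at most, that a quarter's total pathogen DNA load tends to stay in the same range over three or four days. We cannot tell whether the same species persist.

Summing the fifteen counts discards species identity before clustering begins. Each sample becomes one number, so the six profiles are simply six bands of total load. A quarter with 10,000 copies of Staphylococcus aureus on Monday and 10,000 of Streptococcus uberis on Thursday counts as persistent despite complete replacement. Conversely, a continuous S. aureus infection with fluctuating shedding can move between profiles. Repeatedly negative quarters also add to the 70%, which needs comparing with the agreement expected by chance from the band frequencies.

The existing measurements can still address the question. Keep the fifteen counts separate, log-transform each after adding one, and cluster those vectors. More directly, estimate for each species how often detection follows a positive visit compared with a negative one, allowing for repeated sampling of each cow.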